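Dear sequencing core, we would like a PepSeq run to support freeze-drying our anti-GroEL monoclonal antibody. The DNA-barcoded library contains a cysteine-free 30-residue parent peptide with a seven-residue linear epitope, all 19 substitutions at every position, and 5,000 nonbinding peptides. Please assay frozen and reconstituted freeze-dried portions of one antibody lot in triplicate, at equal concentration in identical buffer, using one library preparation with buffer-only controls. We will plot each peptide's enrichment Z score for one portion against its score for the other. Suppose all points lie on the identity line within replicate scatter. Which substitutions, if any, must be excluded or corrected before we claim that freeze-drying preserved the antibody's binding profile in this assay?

We are comparing two portions of one lot against the same library, so a troublesome substitution matters only if it could create false agreement or hide a difference. Cysteine is the obvious candidate, because introducing one into a cysteine-free parent could allow disulfide formation and alter apparent binding. That would complicate a claim about which side chains the antibody prefers. Here, though, both portions meet the same peptides in the same buffer, so those variants remain a fair comparison.

The same reasoning covers prolines that change conformation, hydrophobic residues that encourage sticking, and uneven peptide synthesis or barcode amplification. These effects are shared, and the buffer-only controls account for starting representation and bead background. Substitutions that abolish binding are informative too, since we want to know that they still abolish it after drying.

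Could the library distort the Z scores? We have 570 variants, of which 437 lie outside the epitope and will probably mostly bind. The 5,000 nonbinders still make up about 90% of the library and supply an ample background. They could flatter an overall correlation, but our supposed result is stronger than that, because every point agrees within replicate scatter, including the 133 epitope variants most likely to reveal altered specificity.

We might also wonder whether strong binders saturate, or whether a uniform loss of active antibody would escape a relative score. That would matter for a claim about absolute affinity or percentage activity recovered. Our claim concerns the binding profile in this assay, which is what the plot measures.

No substitutions need excluding or correcting. With the result described, we can keep the full library in the plot and state with confidence that freeze-drying preserved the antibody's binding profile in this assay, within replicate variation.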